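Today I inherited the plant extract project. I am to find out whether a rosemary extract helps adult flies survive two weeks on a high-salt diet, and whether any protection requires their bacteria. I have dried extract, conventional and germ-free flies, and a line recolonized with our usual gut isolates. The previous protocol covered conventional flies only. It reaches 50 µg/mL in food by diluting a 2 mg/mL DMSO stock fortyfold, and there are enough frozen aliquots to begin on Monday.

Those aliquots would give 2.5% DMSO. That alone can kill germ-free adults while conventional ones cope, so protection could vanish under solvent deaths. A solvent-free arm would only explain my wasted fortnight.

I'll start at 0.25%. My stock must be 50 µg/mL ÷ 0.0025, or 20 mg/mL, added at 250 µL per 100 mL. It has to dissolve before filtering. Failing that, I'll reduce the dose, disperse the extract in food, or validate another vehicle.

I can't assume 0.25% is harmless, since the guidance comes from one strain and my diet is already stressful. First I'll follow germ-free flies on salty food with and without vehicle for two weeks, scoring each sex.

Then all three groups, conventional included, get the lower level, each with its own vehicle and solvent-free vials. The recolonized flies need these too, since returning bacteria may not restore tolerance. If any control pair separates, I'll reduce DMSO and repeat. Otherwise, I'll calculate protection against each group's vehicle and compare across groups.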